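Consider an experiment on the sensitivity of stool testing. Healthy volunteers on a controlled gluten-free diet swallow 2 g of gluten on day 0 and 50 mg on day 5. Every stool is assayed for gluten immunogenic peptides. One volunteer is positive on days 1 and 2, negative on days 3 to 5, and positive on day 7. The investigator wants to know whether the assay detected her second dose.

Such records arise because the gut sheds gluten peptides intermittently. A gram-scale dose can resurface after several negative days, a week or more after ingestion, at levels typical of a new small dose. Negative stools thus cannot establish washout.

Assign a positive only if it lies within just one dose's excretion window, provisionally 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Day 7 lies within both and is indeterminate. Evidence for these windows is limited, so check them in volunteers given only the first dose.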